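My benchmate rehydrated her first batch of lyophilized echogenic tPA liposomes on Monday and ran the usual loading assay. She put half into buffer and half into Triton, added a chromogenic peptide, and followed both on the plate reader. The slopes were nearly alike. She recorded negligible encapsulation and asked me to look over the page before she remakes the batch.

She should keep the batch for now. Matching slopes can also arise when the peptide reaches enclosed tPA. Have her repeat both conditions with and without a threefold molar excess of active PAI-1, adding Triton first. Activity that escapes inhibition in intact liposomes, yet largely vanishes after lysis, represents enclosed enzyme, however much it resembles a bad control. Her percentage is 100 × inhibited intact slope / uninhibited intact slope.

Not all groups see such easy substrate access. She should verify that the original slopes still match after allowing for Triton's effect on free tPA.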